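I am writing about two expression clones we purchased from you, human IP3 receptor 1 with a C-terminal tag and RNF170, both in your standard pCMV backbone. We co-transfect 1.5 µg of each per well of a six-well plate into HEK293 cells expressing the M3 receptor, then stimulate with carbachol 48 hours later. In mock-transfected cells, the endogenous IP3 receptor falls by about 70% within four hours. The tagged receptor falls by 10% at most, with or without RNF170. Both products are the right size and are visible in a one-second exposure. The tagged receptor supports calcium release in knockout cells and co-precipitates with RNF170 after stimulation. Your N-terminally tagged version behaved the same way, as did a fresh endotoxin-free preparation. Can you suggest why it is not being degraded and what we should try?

The likeliest explanation is that the CMV promoter expresses the receptor so highly that it overwhelms the degradation machinery. A one-second exposure suggests a large excess, and extra RNF170 can bind the receptor yet not help if the erlin1/2 complex that recruits it, or a downstream step, is limiting. Your controls argue against a problem with the clone, tag or preparation.

We suggest titrating the receptor plasmid to 25, 100 and 300 ng per well, keeping total DNA constant with empty vector. Dilution can leave individual cells overloaded, so also start moving the receptor to a weaker promoter, such as SFFV U3, and check its strength in your cells. Stimulate at 24 hours and use an IP3R1 antibody to find a dose giving near-endogenous expression. Omit RNF170 until lowering the receptor further no longer increases its percentage loss, then add back 25 to 50 ng. RNF170 can stay in pCMV, and the pCMV receptor remains useful for co-precipitation.

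Continued synthesis from the CMV promoter may also mask the loss, particularly as carbachol can stimulate this promoter. To check, compare cycloheximide (about 25 µg/mL) with and without carbachol over four hours, including mock-transfected cells to confirm that endogenous downregulation still occurs. Loss revealed by cycloheximide points to resynthesis, whereas loss only at low expression points to saturation.

If neither helps, we would make a stable line with a weak or inducible promoter, ideally in your knockout cells with M3 present, or tag the endogenous gene. Meanwhile, immunoprecipitating the receptor after 20 to 30 minutes of stimulation and blotting for ubiquitin gives a more sensitive readout.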